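The rab-3 promoter is used to restrict gene silencing to a worm's neurons. In ageing adults, however, its transgenes can become active in the intestine, so an apparently neuronal effect on lifespan may have another source. Specificity established at one stage need not hold in other circumstances.

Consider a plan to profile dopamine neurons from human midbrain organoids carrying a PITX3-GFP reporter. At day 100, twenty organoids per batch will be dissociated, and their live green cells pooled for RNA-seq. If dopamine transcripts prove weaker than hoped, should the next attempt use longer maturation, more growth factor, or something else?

Both culture changes assume that one gene's activity identifies one cell type. If it also selects others, their RNA dilutes the target's. PITX3 could be reaching beyond dopamine neurons as rab-3 reaches into gut, making a mixed pool look immature.

Adult mice give grounds for suspicion. Their Pitx3-eGFP cells include transporter-poor neurons, roughly half non-dopaminergic, whose share can climb from about a tenth to over half during isolation. Organoids may behave differently, so check both labelling and recovery before altering the culture.

Count GFP, TH and SLC6A3 overlap in intact day-100 organoid sections and in individual sorted cells. Low transporter alone could reflect youth, so also seek TH-negative cells bearing glutamate or GABA markers. If they are common, sequence single cells and build the profile from clusters co-expressing TH, SLC18A2 and SLC6A3, taking abundances from sections.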